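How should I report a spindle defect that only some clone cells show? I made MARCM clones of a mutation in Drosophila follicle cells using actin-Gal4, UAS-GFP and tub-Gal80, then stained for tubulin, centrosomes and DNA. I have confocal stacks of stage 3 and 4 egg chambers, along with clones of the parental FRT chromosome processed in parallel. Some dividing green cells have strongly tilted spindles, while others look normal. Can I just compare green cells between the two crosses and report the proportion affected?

Yes. Count the green cells as clone cells and make the comparison you planned.

With this driver, the time to doubt a green follicle cell is from stage 6 onward. GFP can then appear in cells that still carry Gal80, probably because actin-Gal4 becomes too strong to repress, and those cells dilute a phenotype. That warning rests on an unquantified observation, but it would justify an independent genotype marker in older chambers. Yours are at stages 3 and 4, before the problem arises, so the usual analysis applies.

1. Code the image files so that you score them without knowing the cross.

2. Choose one mitotic phase and use it for both groups, since spindles can move before settling into their final orientation.

3. For every green cell in that phase with both poles visible, measure the angle between the spindle axis and the local plane of the epithelium. Use the full stack, because a projection can hide tilt. Record the chamber and female for each cell.

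4. Define an abnormal angle from the control distribution before examining the mutant distribution, and apply that definition to both.

5. Calculate penetrance as the number of green cells with abnormal spindles divided by the number of green cells whose spindles you measured. Give the control proportion beside it, and plot all the angles too.

6. Calculate confidence intervals in a way that respects the grouping of cells, for example by resampling whole females. State how many cells, chambers and females contributed.

If the mutant proportion exceeds the control proportion while some spindles remain normal, report a partially penetrant defect at stages 3 and 4. You can reasonably discuss perduring protein or a partial requirement for the gene. Remember also that a randomly oriented spindle will sometimes lie near the epithelial plane by chance.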